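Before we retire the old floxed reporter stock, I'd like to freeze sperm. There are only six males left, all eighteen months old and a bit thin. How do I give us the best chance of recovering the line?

Your best insurance is to outcross these males now, then feed them up and freeze each one's sperm separately. Assuming they're zebrafish, eighteen months is usually still workable. Pair each with young wild-type females and raise the carriers, because those offspring will be better donors in three or four months if the freeze disappoints.

Give the males two to four weeks at low density, away from females, with two or three feeds daily including live food. Ask your vet about the thinness, since mycobacteria and Pseudoloma are common causes, and surface-disinfect any embryos. If a male is losing weight, freeze from him straight away.

Meanwhile, practise on spare males all the way through to thawing and fertilisation. I'd follow the ZIRC protocol exactly, with its E400 extender and RMMB cryoprotectant, since the cooling rate matters and the recipes are designed to work together. If a nearby facility or stock centre freezes routinely, having them do it is better still.

On the day, confirm that each male is a carrier, anaesthetise him, and dry the vent carefully, because water activates sperm and they are spent in about a minute. Strip gently into cold extender, check a trace for motility, and make two to four vials if the density allows. Work quickly once the cryoprotectant is added. You can strip again after two or three weeks' rest. For males that give little, and for the final collection, euthanise and dissect the testes, which usually yields more. Pool weak samples rather than freezing them too dilute.

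Store the vials in liquid nitrogen, split between two dewars. Thaw one from each freezing session and fertilise good eggs from young females, using fresh sperm on a few as an egg quality control. Even 10 percent fertilisation can recover the line, though only half the offspring of a heterozygous male will be carriers. Retire the stock only once that test has produced healthy larvae carrying the reporter.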